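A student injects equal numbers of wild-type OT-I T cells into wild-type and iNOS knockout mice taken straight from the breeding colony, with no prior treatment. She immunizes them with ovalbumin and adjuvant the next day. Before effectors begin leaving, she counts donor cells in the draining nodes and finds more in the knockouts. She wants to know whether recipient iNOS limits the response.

**1. These recipients were never irradiated. Why does that matter?**

Lymphocyte trapping can fail when iNOS-deficient hosts are irradiated to make marrow chimeras, distorting specific counts. Intact knockouts swell their nodes normally, so that concern does not apply.

**2. How should she analyze the counts?**

She should compare log donor counts between genotypes as usual, reporting the geometric mean ratio with its confidence interval.

**3. What would a clear increase mean?**

It would support recipient iNOS restraining the response, without identifying which recipient cells are responsible.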